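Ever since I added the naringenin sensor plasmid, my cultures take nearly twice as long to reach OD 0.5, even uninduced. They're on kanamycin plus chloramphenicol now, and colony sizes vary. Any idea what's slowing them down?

My best bet is burden from the sensor plasmid, with the larger colonies possibly being mutants that have escaped it. Compare growth with an empty vector strain on both antibiotics.

- If only the sensor strain is slow, suspect excess regulator or leaky reporter expression. Use a weaker promoter or RBS, or a lower-copy backbone.
- If both are slow, suspect the selection. Try 25 µg/mL kanamycin and 12.5 to 17 µg/mL chloramphenicol, especially with low-copy plasmids.
- Check the origins too, since incompatible pairs such as pUC and pBR322 cause plasmid loss and uneven colonies. If they clash, move one to p15A or pSC101.

Start from fresh transformants, and test induction in both large and small colonies before making stocks. If the sensor works reproducibly, slower growth is tolerable.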